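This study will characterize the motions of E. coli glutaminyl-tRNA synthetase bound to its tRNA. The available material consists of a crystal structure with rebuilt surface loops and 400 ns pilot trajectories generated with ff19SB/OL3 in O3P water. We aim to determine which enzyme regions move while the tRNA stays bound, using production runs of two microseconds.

Trajectory motion arises from the combined protein, RNA and water parameters, so it includes their errors. The pilot combination can disorganize protein within hundreds of nanoseconds, beginning at long loops, termini and metal sites. Ranking regions by fluctuation alone could therefore rank damage.

Pilot data will be screened using separate protein and RNA RMSD distributions, principal component loadings and direct viewing. High, broad protein RMSD accompanied by unraveling will not count as improved sampling.

Production will use two fixed-charge arms with matching ions: ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Structural metals will be restrained, and four 500 ns replicas per arm will be reviewed before extension.

Because OPC can disrupt interfaces and intricate RNA folds at later times, enzyme-tRNA contacts and tertiary contacts in the tRNA elbow will be followed for the full duration. Both arms will use identical contact definitions.

These concerns rest on few systems, making the comparison necessary here. Motions accompanying sustained contact loss in only one arm will be reported as possible artifacts.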